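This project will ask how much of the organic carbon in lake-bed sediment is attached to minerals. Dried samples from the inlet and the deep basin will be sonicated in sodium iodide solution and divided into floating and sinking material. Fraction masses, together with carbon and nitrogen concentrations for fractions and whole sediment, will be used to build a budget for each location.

We will assay the iodide for carbon and nitrogen, then dry, weigh and homogenise the sinking fraction unwashed. Its pool will equal concentration times fraction mass, both including salt, divided by starting dry mass.

In topsoils, three washes remove about a tenth of total organic carbon, from nearly none to a fifth. This is not established for sediment, so we will compare washed and unwashed replicates. Nitrogen recovery will be checked separately, since even clean iodide leaves it incomplete in soil. Unless the comparison excludes a meaningful loss, we will report unwashed carbon.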